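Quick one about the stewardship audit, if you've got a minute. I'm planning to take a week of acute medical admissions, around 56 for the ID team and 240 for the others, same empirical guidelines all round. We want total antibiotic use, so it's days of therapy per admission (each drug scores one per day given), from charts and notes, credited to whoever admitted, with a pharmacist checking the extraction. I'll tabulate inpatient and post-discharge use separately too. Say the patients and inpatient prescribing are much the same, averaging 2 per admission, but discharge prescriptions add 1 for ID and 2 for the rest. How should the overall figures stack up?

Days of therapy add across settings, so the ID team accumulates 2 inpatient plus 1 post-discharge per admission, while the other teams accumulate 2 plus 2.

One possible concern is that two drugs given together score twice, so a team favouring combinations could appear to treat for longer. That would matter if the question were course length. Here the target is total antibiotic use, for which a second drug is real additional exposure. Inpatient prescribing is also much the same, so combinations on the ward cannot explain the gap. Even if the entire discharge difference came from combinations, it would still be a true difference in days of therapy.

Crediting the admitting team could blur the comparison if many patients changed teams before discharge, but the stated averages already follow that attribution, and transfers would usually narrow a gap.

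The overall figures should be 3 days of therapy per admission for ID and 4 for the others, or about 168 across 56 admissions and 960 across 240. ID use is therefore 1 day of therapy per admission lower, a 25% reduction. The separate tables should show matching inpatient use, with the whole difference arising after discharge.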